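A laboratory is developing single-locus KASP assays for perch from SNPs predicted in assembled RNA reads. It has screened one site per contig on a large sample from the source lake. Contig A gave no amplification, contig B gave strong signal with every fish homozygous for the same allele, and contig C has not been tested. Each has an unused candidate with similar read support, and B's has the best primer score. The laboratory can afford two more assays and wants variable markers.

**Which two should it order?**

It should order A and C, placing A's primers away from the original sites. A probably met a local obstacle, leaving its prospects close to C's.

**Why pass over the best score?**

The erroneous reads or rare haplotype behind B's monomorphic site may also support its next candidate. Good primers cannot fix that.

**How large is the penalty?**

Expect contigs like B to give roughly two-thirds as many markers per assay. Evidence is sparse, so the laboratory should track its own yield by contig history.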